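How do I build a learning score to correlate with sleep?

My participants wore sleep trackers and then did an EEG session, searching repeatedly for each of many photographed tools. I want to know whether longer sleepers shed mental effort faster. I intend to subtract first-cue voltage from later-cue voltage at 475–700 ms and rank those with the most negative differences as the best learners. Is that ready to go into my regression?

Not yet, because your sleep conclusion could come out reversed. That ranking assumes a waning late positive component. Tool photographs may instead produce a waning negative slow wave, which pushes voltage up.

Check mastoid-referenced Fz, Cz and Pz and your window's scalp map, ignoring repetition. Given a sustained frontocentral negativity, do your subtraction on signed Cz means and read more positive differences as greater reduction. Score the preceding N2 (200–250 ms) and N400 (350–450 ms) on their own. This is not a validated effort index, so test whether it tracks faster searching.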